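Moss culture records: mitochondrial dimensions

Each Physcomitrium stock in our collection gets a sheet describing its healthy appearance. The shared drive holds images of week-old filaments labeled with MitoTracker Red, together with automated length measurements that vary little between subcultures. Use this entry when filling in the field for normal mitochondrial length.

1. Fill this field from unstained filaments stably expressing a mitochondrial fluorescent protein. The dye can exaggerate size and elongation in Arabidopsis, and consistent subcultures could all share that error.
2. Compare stained and mock-stained reporter cultures in the protein's channel, using identical segmentation. The evidence is thin and may not extend to moss.
3. Mark archived values "stained, possibly longer than native," so nobody adopts them as normal.
4. Keep the dye available for screening treatments, because pronounced changes can remain visible. Confirm their magnitude with the reporter.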